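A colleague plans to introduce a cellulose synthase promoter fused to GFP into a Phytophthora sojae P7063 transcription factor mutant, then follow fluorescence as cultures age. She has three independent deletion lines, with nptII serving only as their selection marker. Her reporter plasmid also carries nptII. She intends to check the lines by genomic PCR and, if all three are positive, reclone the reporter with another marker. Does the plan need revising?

A quick verdict from that PCR could write off a usable recipient. After drug-free subculture, P. sojae knock-outs often keep the band but lose resistance. Those without resistance or detectable transcript give true transformants with fresh nptII, while weak growers with transcript give many false positives.

She may wonder what switches resistance off. The likely answer is silencing, although loss of the working copies with a fragment left behind is possible. Her choice of line doesn't depend on which.

She should subculture all three without drug, plate them on 50 μg/ml G418 next to wild-type and resistant controls, and eliminate any showing growth. RT-PCR, controlled with actin and a resistant line, should then find no nptII transcript in her chosen recipient.

Her reporter goes beyond the known case, gene replacement in a P7063 Avr1b-1 knock-out. The check is to plate part of her protoplast batch on G418 without plasmid and see whether colonies depend on plasmid. With a qualifying line, she should use the existing reporter plasmid, then purify and verify the transformants for imaging.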